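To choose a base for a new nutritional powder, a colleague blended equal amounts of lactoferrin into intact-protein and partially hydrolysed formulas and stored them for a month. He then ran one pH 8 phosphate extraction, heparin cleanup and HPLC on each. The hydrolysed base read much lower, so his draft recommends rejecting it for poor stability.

The apparent instability could be analytical loss. Spike both bases and measure the fraction recovered, starting with two warm phosphate extractions. This buffer is often adequate, although hydrolysed formula gives unexplained differences between laboratories. Where recovery misses about 90%, combine 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20 in phosphate at pH 6.0, where they outperform pH 8. Contents under 100 mg/100 g may need two or three extractions. The mixture is not widely tested, so confirm its recovery yourself before comparing fresh and stored powders.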